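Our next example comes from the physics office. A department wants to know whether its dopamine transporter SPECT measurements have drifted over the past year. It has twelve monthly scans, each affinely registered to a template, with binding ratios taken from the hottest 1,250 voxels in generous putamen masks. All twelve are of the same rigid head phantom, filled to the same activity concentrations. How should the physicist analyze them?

Your first instinct is probably to plot the existing ratios against date, and here that is right. A fixed count causes trouble when head sizes differ. Striata grow more slowly than heads, so affine registration leaves small heads with oversized striata and inflated ratios. Across patients, you would scale the count by the native-to-template determinant raised to 0.6.

But this is one phantom. Its determinant is essentially constant, so head size cannot produce a trend. Keep the 1,250 voxels, draw the control chart, and investigate departures beyond your usual repeatability.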